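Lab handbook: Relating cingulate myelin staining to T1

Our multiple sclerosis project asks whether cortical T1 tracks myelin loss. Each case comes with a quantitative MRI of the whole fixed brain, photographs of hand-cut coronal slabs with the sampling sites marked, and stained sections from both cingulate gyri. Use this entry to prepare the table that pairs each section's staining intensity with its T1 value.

The customary approach treats each slab face as one mildly curved sheet in the MRI. However, the fissure widens or narrows on the bench, and the hemispheres probably shift front to back. One sheet cannot capture the resulting offset, so cingulate stains get paired with the wrong voxels.

1. Draw a 3D mask for each hemisphere, and run steps 3 to 6 separately for each. This matters most, because each side needs its own depth.
2. Convert the photograph to grayscale at MRI resolution. Score matches by summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors (MIND), which tolerate differing contrast. Choose a bounded, gradient-free optimizer.
3. Search rigid poses across about 20 mm and 30° around each axis, refining the best from coarse to fine to avoid false matches.
4. Add a 3D affine fit to absorb overall stretching.
5. Fit in-plane shifts at about 32 evenly spaced points, with Gaussian radial basis interpolation, to capture local distortion.
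6. Optimize in-plane and depth shifts jointly, leaving room for about 7 mm in depth. Sideways warping alone merely distorts anatomy from the wrong level.
7. Combine the mappings as T(x) = w(x)T_left(x) + (1 − w(x))T_right(x) to prevent a seam. Easing w from one to zero across the midline is sensible but untested, so pick a width that aligns the callosum without folds.
8. Review gray-white overlays from every stage, since differing contour patterns suggest incorrect depth. The Jacobian should show local size changes of around 10%.
9. Refine each section against MRI within about 2 mm of depth, because it came from below the face. Keep this linear, as featureless tissue encourages excessive warps.
10. Measure error at independent landmarks, because real-tissue accuracy rests on visual judgment. Then read out T1.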